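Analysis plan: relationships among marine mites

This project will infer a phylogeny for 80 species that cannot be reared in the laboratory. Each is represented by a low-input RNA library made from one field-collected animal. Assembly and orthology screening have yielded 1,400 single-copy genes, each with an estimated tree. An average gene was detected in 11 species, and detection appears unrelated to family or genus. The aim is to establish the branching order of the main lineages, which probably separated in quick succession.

When each gene covers only a small, scattered share of the species, the usual ranking of species tree methods can change. Hybrid weighted ASTRAL outperforms ASTRAL-III with 20–60% of species randomly absent, yet may lose to it at 80%. Our single-animal transcriptomes average 86% absent, so we will not adopt weighting simply because the gene trees are uncertain.

Coverage will be audited first. After the last quality filter, we will divide the number of species absent from each gene by 80 and inspect detection by lineage. Scattered absences of about 80% or more will trigger the main analysis below. Should resequencing lower them to 60% or less, we will use hybrid weighted ASTRAL, and between those levels we will compare it with ASTRAL-III. Should genes prove clade-restricted, we will prefer support-weighted ASTRID, recognizing that this preference is unverified beyond roughly half missing. Any weighted run will retain weak branches and use aBayes supports s transformed to (3s − 1)/2.

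The main analysis will consist of Asteroid, unweighted ASTER and ASTRAL-III. Each will receive the original, uncollapsed gene trees, because later support calculation can impose arbitrary branching on identical sequences. Asteroid, generally the most accurate of this set, will supply the primary figure. ASTRAL-III can itself fail once absences exceed 90%, so in that event its search will be expanded with Asteroid's splits.

Agreement will be assessed clade by clade, and all conflicts will be reported. We will also run ASTRID with imputation of unobserved pairs enabled, treating it only as a tentative cross-check at this sparsity.

Because the thresholds have a slender basis, and Asteroid and unweighted ASTER lack a direct comparison with weighted methods, we will validate the choice. Genes simulated on a plausible mite phylogeny will be masked with our detection table. We will then re-estimate trees and supports and compare each method's Robinson–Foulds error within replicates.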